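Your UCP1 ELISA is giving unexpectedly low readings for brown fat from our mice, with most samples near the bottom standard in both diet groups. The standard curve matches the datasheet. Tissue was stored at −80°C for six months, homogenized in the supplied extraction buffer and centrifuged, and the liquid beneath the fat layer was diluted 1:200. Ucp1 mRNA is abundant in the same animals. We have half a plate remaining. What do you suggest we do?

The likeliest cause is poor extraction. UCP1 is embedded in the inner mitochondrial membrane, so it can be lost in the pellet if solubilization is incomplete. The other main possibility is that 1:200 is too dilute for these extracts. Your normal standard curve suggests the reagents are working, and six months at −80°C should be fine.

Before using more wells, measure total protein by BCA and, if possible, blot the extract and any saved pellet for UCP1. Re-extract tissue from two mice at about 20 mg per 200 µl of buffer supplemented with 1% Triton X-100 and protease inhibitors. Homogenize thoroughly, sonicate briefly and leave on ice for 30 minutes. Spin at 12,000 g for 15 minutes at 4°C, collect beneath the fat, and spin again to remove residual lipid.

Then use two strips to compare old and new extracts from both mice at 1:20, 1:100 and 1:500. Fill the four remaining wells with a blank, a mid-range standard, that standard with 0.05% Triton, and a spiked 1:20 extract.

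If the new extracts read much higher, re-extract the rest. If the originals come into range and dilute proportionally, simply dilute less. Poor spike recovery indicates interference, calling for further clearing or dilution. If everything stays low despite a strong western band, send us the results and lot number, and quantify by western meanwhile.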